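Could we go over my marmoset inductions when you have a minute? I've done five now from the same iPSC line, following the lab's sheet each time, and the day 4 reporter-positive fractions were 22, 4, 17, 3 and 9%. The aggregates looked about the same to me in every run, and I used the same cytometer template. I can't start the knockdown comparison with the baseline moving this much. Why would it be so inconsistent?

My best bet is that the iPSCs are in a different state at the start of each run. Density, time since passage and slight differentiation all affect competence without changing how the aggregates look. Line up your five runs against those details, feeder batch if relevant, reagent aliquots and exact timings, and see what separates the 22 and 17 from the 4 and 3.

Then bank one good culture and start each run two or three passages after thawing, with a counted seeding density and a fixed harvest day. If there is a preinduction, time it to the hour, since the competent window is short.

The next suspect is BMP4 handling, particularly if the poor runs used older thawed aliquots. Use single-use aliquots from one lot, and stick to one lot of serum replacement. Also reopen the flow files, because a fixed template can miss a shifted population, and check whether poor runs had lower viability or recovery after dissociation.

To separate these, induce two independently grown cultures on the same day with both fresh and current BMP4, in duplicate. Differences between cultures implicate the cells, those between stocks implicate BMP4, and scattered duplicates suggest handling.

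You needn't wait for a perfect baseline. Once you're reliably above about 10%, run knockdown and control side by side in at least four independent inductions and compare within each run.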